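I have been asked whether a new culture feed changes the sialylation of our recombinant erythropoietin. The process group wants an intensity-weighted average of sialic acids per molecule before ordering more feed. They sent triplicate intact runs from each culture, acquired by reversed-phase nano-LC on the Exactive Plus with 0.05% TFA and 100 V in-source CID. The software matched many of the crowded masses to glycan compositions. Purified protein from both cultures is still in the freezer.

My average will only be as good as those assignments. TFA adducts could be draining real peaks and posing as other glycoforms. The 100 V setting does not reassure me, because on this instrument it can remove essentially none of them.

Before calculating anything, I will inspect strong, medium and weak glycoforms for satellites at n × 113.993/z, for n of 1 to 3 and charge z. If they are there, I will rerun both samples in triplicate with All Ion Fragmentation at 10 eV. I expect the collision cell to bring adducts down to a few percent. If separation allows, I will also change completely to 0.05% difluoroacetic acid, since merely diluting TFA leaves adducts behind.

Support for these settings is limited, and knocking off sialic acid would corrupt the very number they want. I will therefore compare activation on and off for extra 291.095 Da losses. Only then will I average over clean, non-overlapping glycoforms that pass a fixed threshold in every replicate, labeling their compositions as proposed.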